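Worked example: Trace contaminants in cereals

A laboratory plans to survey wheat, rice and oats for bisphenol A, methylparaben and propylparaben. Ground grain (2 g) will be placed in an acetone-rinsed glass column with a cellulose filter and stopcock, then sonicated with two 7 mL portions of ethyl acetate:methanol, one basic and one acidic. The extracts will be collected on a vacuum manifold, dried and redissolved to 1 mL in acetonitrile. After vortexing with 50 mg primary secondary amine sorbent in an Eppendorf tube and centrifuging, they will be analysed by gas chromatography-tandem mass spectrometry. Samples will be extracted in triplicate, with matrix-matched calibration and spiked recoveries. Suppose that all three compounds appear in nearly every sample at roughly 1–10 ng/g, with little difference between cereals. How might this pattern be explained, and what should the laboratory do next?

Tandem mass spectrometry identifies and measures what reaches the vial, wherever it came from. This procedure concentrates anything picked up from 14 mL of solvent, the filter, stopcock, manifold, sorbent and tube into the same millilitre as the grain extract.

Could those sources supply enough? With 2 g of grain, 1–10 ng/g corresponds to just 2–20 ng per extraction. Bisphenol A occurs in some plastics, paper and dust, and parabens are common in soaps and hand creams, so nanogram contamination is quite realistic. Rinsing the glass removes only one source. Similar levels in three different crops are also what a shared laboratory input would produce, although common packaging or milling could do the same.

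The planned checks cannot separate these explanations. Triplicates repeat any consistent contamination, spiked recoveries measure the added analyte, and matrix-matched calibration corrects the instrument's response without revealing where the background originated.

The laboratory should run several procedural blanks per batch, taking empty columns through every step, plus solvent injections to check carryover. Extracting different grain masses would also help, since analyte from grain scales with mass while laboratory background stays roughly constant. If the blanks resemble the samples, the source must be traced and removed before repeating the survey.

Only concentrations clearly above a limit set from the blanks and their variability should be reported. For now, the pattern does not establish that the cereals contain these compounds.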